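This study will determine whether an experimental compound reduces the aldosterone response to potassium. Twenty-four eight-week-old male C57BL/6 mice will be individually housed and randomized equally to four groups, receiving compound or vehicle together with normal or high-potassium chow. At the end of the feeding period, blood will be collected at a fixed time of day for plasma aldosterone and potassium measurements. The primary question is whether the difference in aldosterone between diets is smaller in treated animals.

A hasty assessment would wrongly reject this cohort for being male. That concern applies to isolated mouse adrenal fragments exposed to a step from 3 to 5 mM K+ for 90 minutes. There, Cyp11b2 roughly doubles in females and, on limited evidence, does not rise in males. Here potassium is fed to intact animals, and both sexes raise aldosterone under those conditions. The cohort and the standard factorial analysis will therefore be retained.

Aldosterone will be log-transformed and modeled with terms for diet, treatment and their interaction, with the mouse as the experimental unit. Residuals will be checked for unequal variance, and the diet effect in vehicle animals will be examined to confirm that the challenge worked.

The primary estimate will be the high-potassium minus normal-diet difference under compound, less the same difference under vehicle. It will be back-transformed and reported with a 95% confidence interval, with a ratio below 1 indicating a blunted response. Plasma potassium will be summarized by group, and conclusions will be stated for male mice.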